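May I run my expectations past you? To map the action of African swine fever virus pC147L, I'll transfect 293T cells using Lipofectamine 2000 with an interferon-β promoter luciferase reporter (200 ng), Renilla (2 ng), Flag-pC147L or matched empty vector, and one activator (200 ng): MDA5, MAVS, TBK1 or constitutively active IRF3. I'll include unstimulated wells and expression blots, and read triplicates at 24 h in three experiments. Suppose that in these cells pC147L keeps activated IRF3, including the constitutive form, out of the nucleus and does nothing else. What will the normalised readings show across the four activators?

The four activators enter one pathway at successive points. MDA5 signals through MAVS, MAVS recruits TBK1, and TBK1 phosphorylates IRF3, which must then enter the nucleus to drive the interferon-β promoter. Constitutively active IRF3 bypasses phosphorylation but still needs nuclear entry, so the supposed block lies downstream of all four.

A plasmid promoter in human cells might behave differently from the native pig gene, since it lacks normal chromatin context and uses human factors. To change this prediction, however, it would have to be largely independent of nuclear IRF3, whereas this reporter depends strongly on it. The species difference limits extrapolation to infected pig cells, but the block is stipulated to operate in the cells being measured.

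MDA5 and MAVS also activate NF-κB, which binds the same promoter and could sustain some signal. Because strong induction requires cooperation with IRF3, that contribution is likely to leave a modest residue and is unlikely to conceal inhibition. Similarly, abundant activator could partly outrun pC147L, affecting the depth of suppression without changing its direction. Renilla does not depend on IRF3, so normalisation should preserve the effect.

With empty vector, each activator should raise the firefly-to-Renilla ratio well above that of unstimulated wells. With pC147L, the ratio should be reduced for all four, including constitutively active IRF3, probably in unequal proportions and not necessarily to baseline. Unstimulated readings should remain low, and the blots should show essentially unchanged activator levels. No activator should bypass the inhibition, which places the action at or downstream of activated IRF3. The readings alone would not distinguish nuclear exclusion from impaired DNA binding or transactivation, so identifying that step would require IRF3 imaging or fractionation.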